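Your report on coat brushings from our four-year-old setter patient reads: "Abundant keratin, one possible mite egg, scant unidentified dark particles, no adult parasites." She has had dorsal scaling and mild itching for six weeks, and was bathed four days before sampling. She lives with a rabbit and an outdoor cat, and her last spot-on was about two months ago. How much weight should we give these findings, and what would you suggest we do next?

Give them little weight either way. The keratin only reflects her scaling, the egg and particles are unconfirmed, and bathing could have removed mites and flea dirt. A slide alone also often misses scant flea dirt. On the history, Cheyletiella is my first suspicion, given the dorsal scale and the rabbit, with fleas next because her cover has probably lapsed.

Resample before treating, ideally after ten to fourteen days without a bath. Take several clear tape impressions from scaly areas, superficial scrapings and generous dry combings, avoiding bloody crusts. Put half the debris on white blotting paper, add three drops of water and read after ten minutes' drying. Examine the rest in liquid paraffin for mites, eggs and dirt. Either a reddish brown halo or characteristic dark red particles indicate flea dirt. Sample the rabbit and cat now, as either can carry mites with few signs, and ask whether anyone at home has itchy papules.

Even if these are negative, I would run a six to eight week treatment trial. An isoxazoline at the usual flea dose is a reasonable choice for her, although off label for Cheyletiella, with selamectin an alternative if she has had seizures. Treat the cat and rabbit simultaneously, for example with selamectin, and wash bedding and vacuum thoroughly. Never use fipronil on the rabbit or permethrin on the cat.

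Do skin cytology at the same visit for bacteria and Malassezia. If she is no better after the trial, move on to fungal culture, then investigate allergy, hypothyroidism or a keratinisation disorder.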